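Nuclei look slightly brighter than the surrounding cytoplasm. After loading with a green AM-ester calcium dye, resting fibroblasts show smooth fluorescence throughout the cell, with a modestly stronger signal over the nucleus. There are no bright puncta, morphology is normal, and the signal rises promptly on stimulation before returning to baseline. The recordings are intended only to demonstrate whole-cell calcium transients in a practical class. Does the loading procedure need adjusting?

No, your loading procedure sounds fine as it is. A modestly brighter nucleus is common with green calcium dyes such as Fluo-4. The cleaved dye passes freely through nuclear pores, and it can fluoresce more strongly in the nuclear environment. Fibroblasts are also thickest around the nucleus, so a widefield microscope collects light from more dye there than at the thin edges.

The signs of poor loading would be bright puncta, rounded or blebbing cells, or a strong resting signal that barely changes on stimulation. Your smooth fluorescence, normal morphology and prompt, reversible responses are just what you want for demonstrating whole-cell transients.

For the class, keep the same dye concentration, loading time and temperature. Have students outline each whole cell, including the nucleus, subtract the background from a nearby empty area, and divide the trace by its average before stimulation. This gives F/F0, which largely compensates for differences in loading and thickness between cells. Set the exposure using a stimulated dish so that the nuclei don't saturate the camera at the peak, and keep the shutter closed between recordings to limit bleaching. If the session runs for several hours, stagger the loading so that later groups get fresh dishes, because the dye gradually leaks out.

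Students may assume that a brighter nucleus means more calcium, which gives you a handy example of why raw brightness from a single-wavelength dye cannot be read as concentration.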